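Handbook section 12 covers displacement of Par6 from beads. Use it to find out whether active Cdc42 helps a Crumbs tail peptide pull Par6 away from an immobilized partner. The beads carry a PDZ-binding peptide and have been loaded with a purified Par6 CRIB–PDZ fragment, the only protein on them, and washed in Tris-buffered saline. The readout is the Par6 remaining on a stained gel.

1. Check for a stalled kinase. Isolated aPKC–Par6–Lgl needs Mg-ADP preloading because it behaves as mostly nucleotide-free, letting ATP bypass the ADP departure that regulators appear to speed. These beads carry no kinase, so use them as washed.
2. Add buffer, Cdc42, Crumbs peptide or both to equal portions, so that each contribution can be distinguished.
3. Sample at intervals and separate the beads promptly, because displacement continues in the mixture.
4. Normalize retained Par6 to time zero and compare early slopes, since endpoints can hide differences in speed.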